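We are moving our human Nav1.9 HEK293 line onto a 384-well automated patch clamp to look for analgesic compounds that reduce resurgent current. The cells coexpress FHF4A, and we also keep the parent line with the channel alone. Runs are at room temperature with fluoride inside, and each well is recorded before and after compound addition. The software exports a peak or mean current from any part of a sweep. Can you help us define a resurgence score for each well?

A repolarizing sweep from these cells holds three inward currents that differ in timing. The tail is nearly instantaneous, the resurgent current peaks at about 2 ms, and a sustained current rises over tens of milliseconds whether or not FHF is present. Exporting the peak of the entire step could therefore select compounds that act on the wrong component.

Program a −120 mV hold, a 20 ms pulse to +30 mV, and 100 ms repolarizations spanning +10 to −100 mV at 5 mV spacing. Include a step to −30 mV for the transient peak.

Put parent cells on every plate. For a positive control, supply some with 1 mM intracellular A-type FHF N-terminal peptide. The customary 200 µM Navβ4 peptide does not work on wild-type Nav1.9.

Overlay normalized FHF4A and peptide-free parent traces to find the extra hump, and verify its timing on your instrument. Then lock the export region so that it opens when parent tails are mostly over and closes before the sustained current builds. This setting matters more than any other. Try 4 ms for the opening, and advance it if the tails permit, since waiting that long forfeits around 20% at −70 mV.

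Score each well, before and after compound, as 100 × (peak leak-subtracted inward current in that region)/(transient peak). Expect the best signal near −85 mV. Do not use the end of the step as a baseline, or a compound that merely enlarges the sustained current will look like a resurgence inhibitor.

During validation, extend the steps to 1 s and confirm that the hump decays while the sustained current holds. Export the final current as a second readout, and compare its voltage profile with activation(V) × availability(V) × (V − Erev), where Erev is the reversal potential. Use curves from matching wells, because an A-type FHF can displace availability by roughly +10 mV. Label this readout probable window current, since the mechanism is inferred from voltage dependence.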